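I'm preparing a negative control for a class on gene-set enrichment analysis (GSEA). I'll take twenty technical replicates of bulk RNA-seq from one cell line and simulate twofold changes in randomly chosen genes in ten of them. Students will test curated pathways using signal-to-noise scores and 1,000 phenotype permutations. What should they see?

You're giving equal changes to items measured with unequal precision. Whenever a statistic also rewards an incidental quality, groups that happen to have it look special. In tumour spheroids, for example, a supposed stress dye gives more total signal simply where there is more living tissue.

Your incidental quality is read count. Technical replicates have tiny dispersion, so abundant altered genes get enormous scores, which disappear when labels are shuffled. Students should see falsely enriched pathways, although you scattered the changes randomly.

Have them inspect the data before picking a permutation type. Median edgeR dispersion will probably fall below 0.005, and score boxplots in 1,000-gene count bins should widen steadily. On seeing that, they should run preranked GSEA on all expressed genes, with gene-set permutation and the unweighted statistic, which should leave almost nothing significant.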